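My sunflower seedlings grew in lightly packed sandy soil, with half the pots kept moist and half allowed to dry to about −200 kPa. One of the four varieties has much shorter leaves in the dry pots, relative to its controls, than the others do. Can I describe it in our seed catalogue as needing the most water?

Not yet, because drying also hardens soil. Even loose, sandy soil can climb to about 1 MPa penetration resistance, and 0.75 MPa stunts wheat that has ample water. You may have ranked tolerance of hard ground. The evidence comes from young wheat, so check it in sunflower.

Probe moist and dry pots with a small penetrometer. Then grow all four varieties in well-watered sand, either unloaded or weighted to about 0.75 MPa. If the same variety loses proportionally most leaf length, root impedance is a likely cause. Meanwhile, write "sensitive to soil drying".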